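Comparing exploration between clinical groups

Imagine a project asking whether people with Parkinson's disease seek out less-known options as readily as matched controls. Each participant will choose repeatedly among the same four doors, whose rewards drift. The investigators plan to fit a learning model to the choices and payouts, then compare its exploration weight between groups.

Estimate the difference under two descriptions of repetition. The customary bonus remembers only the last choice. In healthy adults on such tasks, it yields almost no tyrosine effect on exploration, whereas a better-fitting fading history yields a borderline decrease. Should patient comparisons share this dependence, a single model could overstate or understate the group difference.

Use P ∝ exp[β(μ + φU + ρH)], with consistency β, learned reward μ, unfamiliarity U, and exploration and repetition weights φ and ρ. Each door's history H starts at zero and follows H ← H + α(chosen − H), where chosen is 1 or 0. Fit once with α = 1 and once with α free between 0 and 1, allowing group differences. Compare leave-one-out fit and the φ difference. If that difference moves, fit both models to simulated differences in φ, ρ and α, separately and combined.

A student might ask, "Do we know why the tyrosine answer changes?"

The explanation remains open. Overlooked repetition might conceal a true decrease, or the fitted exploration and repetition shifts might compensate for each other. In either case, resolve a disagreement in favour of the history model only when it fits better and separates the simulated differences. Otherwise, report both.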